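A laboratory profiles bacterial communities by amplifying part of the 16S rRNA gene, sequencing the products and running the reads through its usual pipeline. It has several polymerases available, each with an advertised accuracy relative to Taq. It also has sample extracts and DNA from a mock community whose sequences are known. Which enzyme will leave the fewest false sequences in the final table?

Consider how false sequences arise. A polymerase may insert a wrong base, which is what fidelity describes. It may also leave a strand unfinished, which later primes on a related template and becomes a chimera. That requires no miscopied base, so fidelity cannot predict it.

Now follow both through analysis. Denoising removes roughly nine tenths of base errors. Chimeras resemble real sequences, and callers miss many. The surviving fraction is approximately:

fraction formed × (1 − fraction caught).

Formation can differ tenfold between enzymes, so that is the term to measure.

Amplify the mock and representative extracts with each enzyme at your intended cycle number and below. Generate every two-parent chimera of the mock references. Flag mock reads at least three bases closer to a chimera than to any reference, and calculate 100 × flagged reads / total reads. Calculate base errors on the remainder, before and after denoising, and check how many flagged reads your caller catches.

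Choose on chimeras, denoised errors and yield. Both artefacts accumulate with cycling, so use the fewest cycles that give enough product.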